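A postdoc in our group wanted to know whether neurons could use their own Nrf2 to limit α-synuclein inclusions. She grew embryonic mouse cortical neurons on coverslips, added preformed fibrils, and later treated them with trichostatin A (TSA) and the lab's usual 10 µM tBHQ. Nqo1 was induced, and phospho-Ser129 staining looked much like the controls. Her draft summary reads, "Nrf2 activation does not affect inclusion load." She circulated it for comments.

The summary goes beyond the data, because the outcome may be specific to tBHQ. Neurons have little antioxidant reserve, and around 10 µM this compound turns on the stress gene Jun regardless of Nrf2 and begins to kill them. Since oxidative stress favours aggregation, the drug could be undoing the help it provides, even as Nqo1 rises. This account is unproven, and the evidence is too thin to exclude a slight benefit from tBHQ.

The essential revision is to compare activators for harm at equal Nrf2 activity. She should run 8-hour titrations of tBHQ (1, 10, 50 µM) and CDDO-TFEA (5, 50, 250 nM) on two separate cultures. Astrocytes supply the activity measure, Srxn1 mRNA, which neurons with a silenced Nrf2 gene cannot. Astrocyte-free neurons supply Jun and, at 24–48 hours, viability. Where Srxn1 responses match, she should take the effective dose that leaves both neuronal measures at baseline. Typically 250 nM CDDO-TFEA is as active as 50 µM tBHQ and passes, although any electrophile needs checking locally.

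She can then repeat the coverslips with 1 µM TSA for 8 hours and the selected compound for 24 hours. She should verify higher Nrf2 mRNA after TSA, and higher Hmox1 and Nqo1 after the pair. With CDDO-TFEA she can expect about half the aggregate staining, along with less phospho-Ser129 and Triton-insoluble protein, and intact monomeric and synaptic pools. Single drugs should be ineffective, as should the pair in Nrf2-knockout cells.

Should inclusions persist while Jun climbs, the compound needs changing again. She could also bypass the drugs by recruiting dCas9-VP64 and MS2-p65 to the Nrf2 promoter with three MS2-tagged guides, reading out about four days later alongside knockouts.

Her revised summary should speak only of protein load after brief treatment of cortical cultures. Turnover, dopaminergic neurons and living mice each need their own experiments.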